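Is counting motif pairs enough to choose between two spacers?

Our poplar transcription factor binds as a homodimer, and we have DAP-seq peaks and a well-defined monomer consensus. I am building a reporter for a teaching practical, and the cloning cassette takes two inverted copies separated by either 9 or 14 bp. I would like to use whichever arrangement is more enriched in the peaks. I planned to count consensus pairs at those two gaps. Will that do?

Yes, go ahead and count. Pair searches become unreliable when half-sites overlap or lie about 0–1 bp apart, because one half can then stop resembling the monomer motif. Calling such arrangements absent requires learning the full-length motif and testing its altered half. Your choices are 9 and 14 bp, so both have well-separated halves that the consensus should describe.

For each gap, divide the number of inverted pairs in peaks by the number in a background that preserves monomer abundance. Build your reporter with the spacer that gives the higher ratio.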